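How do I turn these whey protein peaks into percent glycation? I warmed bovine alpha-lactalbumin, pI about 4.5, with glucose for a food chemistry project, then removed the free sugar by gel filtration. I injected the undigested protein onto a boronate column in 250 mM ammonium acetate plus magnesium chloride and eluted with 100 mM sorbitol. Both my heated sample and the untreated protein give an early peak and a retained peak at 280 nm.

Most people would simply divide retained area by total area. Fix your buffers first, because salt can hold unglycated acidic proteins on the column and inflate that ratio. Drop the magnesium and try 100 mM ammonium acetate at pH 8.6. Run both samples at neighboring concentrations, keeping whichever gives the smallest untreated peak with consistent replicates. Raise sorbitol to 400 mM, since weaker eluent can leave protein behind. Now take the ratio. This recipe was developed for a fungal enzyme, so check your fractions' intact masses to see whether most glycated lactalbumin is captured.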